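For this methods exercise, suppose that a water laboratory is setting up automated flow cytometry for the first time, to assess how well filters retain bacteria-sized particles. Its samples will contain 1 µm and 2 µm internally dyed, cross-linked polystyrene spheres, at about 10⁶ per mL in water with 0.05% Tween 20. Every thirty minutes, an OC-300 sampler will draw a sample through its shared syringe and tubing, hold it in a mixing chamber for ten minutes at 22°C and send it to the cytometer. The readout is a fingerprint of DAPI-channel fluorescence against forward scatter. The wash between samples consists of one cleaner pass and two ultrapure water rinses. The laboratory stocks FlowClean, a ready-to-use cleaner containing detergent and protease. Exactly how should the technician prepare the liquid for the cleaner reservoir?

What would make me do anything other than pour in a ready-to-use cleaner? The syringe, tubing and chamber are shared, so a trace could survive two rinses and sit with the next sample for ten minutes. Stronger cleaning reduces particle carryover but leaves more residue, and dilution would make sense if that residue changed the fingerprint.

Could the protease change it? With living bacteria, I would worry about damage to the cell surface and altered staining. These particles are polystyrene, however, and no protein coating is described, so the enzyme has nothing to digest.

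Could the detergent remove dye or alter scatter? The dye is inside a cross-linked polymer. Extracting it or swelling the spheres generally takes an organic solvent, and I would not expect either from traces of aqueous detergent in ten minutes at 22°C. The DAPI channel is simply where their fluorescence is read, so there is no staining reaction to disturb.

Might residue make the spheres clump or stick? They already sit in 0.05% Tween 20, which keeps them dispersed and should far outweigh any detergent left after two rinses.

Could the cleaner create false events? Micelles and enzyme molecules are far too small to scatter like 1 µm polystyrene, and any dissolved fluorescence after rinsing should be faint beside internally dyed spheres. An occasional bubble would lack their combination of fluorescence and scatter.

Would diluting it gain anything, then? I see nothing in these samples that it would protect. It could weaken the only cleaner pass, and spheres carried from a feed sample into a filtrate would make the filter look worse than it is.

So what should the technician do? Fill the reservoir with FlowClean as supplied, undiluted and with nothing added. I am confident that this is the right preparation, and I expect two stable, well-separated bead populations from run to run.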